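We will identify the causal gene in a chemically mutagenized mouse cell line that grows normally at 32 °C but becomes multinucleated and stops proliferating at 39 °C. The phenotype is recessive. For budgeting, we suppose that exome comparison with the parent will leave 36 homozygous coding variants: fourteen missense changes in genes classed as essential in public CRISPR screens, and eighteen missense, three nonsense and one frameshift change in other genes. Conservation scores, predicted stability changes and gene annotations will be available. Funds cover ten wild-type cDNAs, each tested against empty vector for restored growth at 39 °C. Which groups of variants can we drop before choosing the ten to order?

The classic temperature-sensitive allele is a missense change that destabilizes an essential protein when warm. That would point me to the fourteen variants in essential genes and suggest discarding the truncations, since a null is a null at either temperature.

But what has been observed is that the cells are temperature sensitive, which need not be true of the mutant protein. A cell could lack a protein entirely and divide adequately at 32 °C, yet need it at 39 °C because the remaining machinery is less reliable there. Multinucleation suggests failed cytokinesis, which depends on cytoskeletal assembly and membrane remodeling, both sensitive to temperature and supported by partly redundant components. Losing one such component would also be recessive.

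Do the public screens exclude that? They are generally run at 37 °C, mostly in human cancer lines, so a nonessential label says little about what this mouse line needs at 39 °C. Indeed, a gene required only in the heat could well carry that label. The three nonsense changes and the frameshift therefore remain credible, and they are the variants most likely to abolish function. The eighteen other missense changes could act the same way, although many will be passengers. The fourteen in essential genes remain plausible by the classic route.

I can't tell which mechanism applies here, but I'm fairly confident that none of these groups can safely be dropped. I would rank all 36 individually, first by links to cytokinesis or mitosis and then by likely damage, using conservation and predicted stability for missense changes and the extent of protein loss for truncations. Order the top ten from that combined list, letting a truncated, nominally nonessential cytokinesis gene outrank an essential gene with no connection to division.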